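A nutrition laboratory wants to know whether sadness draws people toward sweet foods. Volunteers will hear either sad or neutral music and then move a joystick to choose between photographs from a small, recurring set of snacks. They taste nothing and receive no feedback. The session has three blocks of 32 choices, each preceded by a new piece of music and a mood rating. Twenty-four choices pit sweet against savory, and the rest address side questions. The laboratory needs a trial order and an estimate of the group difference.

The best order follows from what each trial contributes to that difference.

Let d be the group difference in the proportion of sweet choices in block 1. New music can restore the reported mood while its influence on choices shrinks. If each block retains a fraction λ of the previous effect, the expected difference in block b is d × λ^(b−1).

Pooling averages over trials. With a share w_b of the sweet-savory trials in block b, the pooled difference is therefore dR, where

R = Σ w_b × λ^(b−1).

The natural arrangement, eight per block, gives R = (1 + λ + λ²)/3. Planning values of λ = 0.7 and 0.45 give R = 0.73 and 0.55. Because required sample size varies inversely with the squared effect, recruitment rises by about 1/R², roughly doubling or tripling.

R reaches 1 when w_1 = 1. So put all 24 critical trials in the first block, with only necessary fillers. Move the side questions later, accepting that their mood effects will be understated.

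Would extra critical trials help? A person's observed proportion over n trials has variance of roughly τ² + p(1−p)/n, where p is the average proportion and τ² is the variance of true proportions within groups. Signal relative to noise is thus proportional to

R/√(τ² + p(1−p)/n).

Later trials raise n but lower R. Add them, at the start of block 2, only if pilot estimates say this ratio rises.

Preregister the block 1 contrast as primary. If critical trials span blocks, counterbalance items and fit a mixed-effects logistic regression with group, block and their interaction, coding the first block as zero so that the group term estimates the initial effect.

The decay rate rests on limited evidence, and its cause is unknown. Check it by plotting choice differences by block and by position within blocks, since mood ratings cannot reveal it.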